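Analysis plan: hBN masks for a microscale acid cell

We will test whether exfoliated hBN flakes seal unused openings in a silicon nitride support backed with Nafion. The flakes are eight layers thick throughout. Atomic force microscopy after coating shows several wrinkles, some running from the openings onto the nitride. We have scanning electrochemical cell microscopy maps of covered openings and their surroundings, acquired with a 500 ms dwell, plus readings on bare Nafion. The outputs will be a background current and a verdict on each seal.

The supported area will serve as the blank in the usual way. That choice needs care when a crystal is permeable to protons, as monolayer hBN is, because protons may cross into the cavity under a wrinkle and follow it to a polymer-backed hole. These flakes have eight layers, and hBN gives no detectable proton current by about four. Protons cannot enter the cavities through intact crystal, so we will neither trace the wrinkles nor exclude them from the blank.

The analysis will proceed as follows.

1. Each pixel will be assigned its mean current over the last 100 ms of the dwell, so that the landing transient is not counted as transport.
2. We will use the current between the two barrels to confirm meniscus contact. Pixels with failed wetting will be removed and counted, since a poor landing could pass for a good seal.
3. We will require a large signal on bare Nafion. Without it, a dark map might simply reflect a broken circuit or dried polymer.
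4. Valid pixels on supported hBN will be pooled for each map. Their mean and standard deviation will describe the background, which should be of order 10 fA. A much higher or drifting value will prompt an instrument and leakage check before we continue.
5. We will subtract that mean and compare the distributions over openings and over nitride. Sound masks should make them indistinguishable, including at the rims.
6. Any pixel more than five standard deviations above background will be measured again. Reproducible activity, on or off a wrinkle, will be investigated as damage or leakage, for example at a crack or flake edge, and removed from the blank.

An opening will be recorded as sealed if contact was good and no reproducible excess current remains. We will state the detection limit alongside each verdict.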